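Calipers on a mouse's cheek can register 100 mm³ where there is hardly any tumor. Their jaws enclose normal muscle too, and the formula calls all of it cancer. Measuring again reproduces the error.

In cellulose chemistry, loose crosslinked polymer particles get caught in the precipitated product and resist washing. The infrared spectrum then greatly exaggerates how much polymer is attached. In both cases, the target gets credit for its surroundings.

Exercise

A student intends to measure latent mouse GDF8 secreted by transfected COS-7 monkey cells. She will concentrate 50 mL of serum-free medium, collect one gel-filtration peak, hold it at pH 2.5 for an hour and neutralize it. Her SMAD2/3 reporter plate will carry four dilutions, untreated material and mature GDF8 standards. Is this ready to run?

Solution

She too is measuring an impure target with an indiscriminate tool, which adds together whatever it senses. Host proteins in the peak are her trapped particles, and the reporter is her calipers. In HEK293T preparations, acid can produce unrelated activity, perhaps from latent TGFβ. If COS-7 material does likewise, she will overestimate GDF8 while all her controls look fine, because a latent contaminant also needs activation and dilutes smoothly.

She should first add paired wells containing 100 nM GASP1, a selective GDF8/GDF11 blocker, and report only the activity lost, converting to concentrations before subtracting. An empty-vector preparation, purified and acidified identically, will test for COS-7 background and should match what resists GASP1. She should then confirm without acid, on reporter cells expressing the activating protease TLL2.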